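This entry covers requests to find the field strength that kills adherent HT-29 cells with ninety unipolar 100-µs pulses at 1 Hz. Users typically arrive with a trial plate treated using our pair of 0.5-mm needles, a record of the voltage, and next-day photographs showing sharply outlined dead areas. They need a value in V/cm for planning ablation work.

Run a fresh plate, because sharp outlines can still give wrong values.

1. Fit a 1.2-mm cathode, centered 2.2 mm from the 0.5-mm anode. Pulses this long can coat thin cathodes with bubbles that unpredictably redirect current around both electrodes.
2. Watch your strongest train for gas. These dimensions rest on qualitative observations, and experience elsewhere is mixed.
3. Pulse in medium containing 25 mM HEPES to limit pH shifts, aiming for a border 0.3–1 mm from the anode.
4. Add propidium at 2–4 hours. Immediate staining counts cells that would reseal, while overnight detachment and regrowth can shrink lesions and inflate thresholds. For each new line, stain separate wells up to 24 hours and adopt the time giving the largest lesion after resealing.
5. Measure r from anode center to border, perpendicular to the electrode pair's axis. Cells near the cathode may peel.
6. Simulate the electrodes, well, and liquid depth at 1 V to obtain e(r), 5 µm above the floor. Report V × e(r), where V is your applied voltage, with the pulse settings.
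7. Confirm that another voltage gives the same threshold, and check heating with thermochromic film.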